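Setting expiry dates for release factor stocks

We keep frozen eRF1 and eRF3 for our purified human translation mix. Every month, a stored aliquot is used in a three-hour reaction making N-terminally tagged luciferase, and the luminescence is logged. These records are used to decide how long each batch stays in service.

Approve stocks by product size, since inactive factors may still give nearly full light when ribosomes read past the stop.

1. Run stored, fresh and no release factors side by side. Experience varies between labs, so verify how our mix behaves.
2. Blot for the tag, resolving 0.11 kDa per downstream codon, because failed termination can lengthen the protein.
3. Add RNase A to duplicate samples, which distinguishes persistent extensions from peptidyl-tRNA.
4. Retire stocks that reproducibly give a larger share of resistant upper bands than fresh factors do, as this signals weaker termination.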